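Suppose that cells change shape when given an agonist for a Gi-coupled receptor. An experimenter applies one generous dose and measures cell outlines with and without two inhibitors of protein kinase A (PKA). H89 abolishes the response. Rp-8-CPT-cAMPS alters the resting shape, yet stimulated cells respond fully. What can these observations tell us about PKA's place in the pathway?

Treat cAMP and the Rp inhibitor, I, as sharing one site, with half-activation constant Ka and inhibition constant Ki. Then:

Activity ≈ [cAMP]/([cAMP] + Ka × (1 + [I]/Ki)).

Solving for half the uninhibited activity gives IC50 ≈ Ki × (1 + [cAMP]/Ka).

Thus rising cAMP weakens inhibition, making it premature to blame H89's other targets. Gi coupling cannot exclude a rise: CXCL12 produces one in CEM T cells, partly through calcium. Therefore hold [I] constant and retest with three- to fourfold less agonist, provided controls still respond. This model is approximate and thinly tested here, so check PKA activity by biosensor at both doses.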